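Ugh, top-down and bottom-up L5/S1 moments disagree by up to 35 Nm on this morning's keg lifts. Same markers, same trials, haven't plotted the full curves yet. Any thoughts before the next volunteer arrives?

My first suspect is how the keg's load enters the top-down model. A 15 kg keg placed 10 cm wrong gives about 15 Nm, before any acceleration error. A brief 35 Nm gap on a peak above 200 Nm isn't alarming, but a sustained one needs explaining. Either way, you can probably keep collecting if the raw data are sound.

Plot both curves and their difference for one trial, marking lift-off and set-down. If the gap appears only while the keg is held, check its mass, centre of mass and where you apply the force. Spikes at pickup or set-down suggest the model gives the hands the full load while the surface still carries some, which can inflate and shift the top-down peak. This doesn't show up in every lab, so check for a matching spike in the vertical pelvis residual. If it's there, ramp the load over the handover and recheck. A gap that follows acceleration points to missing keg inertia, sloshing, a sync offset or mismatched filters. Try the same cutoff, around 6 Hz, for markers and forces.

An offset during quiet standing points to plate zeroing or alignment, since a 1 cm centre of pressure error gives about 8 Nm. If the gap grows with unloaded bending, revisit the trunk's mass and centre of mass. Also confirm that both moments use the same joint centre and axes.

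Before the volunteer arrives, zero the empty plates, weigh the keg, and press a marked pole on each plate to see whether the force vector runs along it. Make sure each foot will be fully on a plate and that the keg rests off them. Then add three five-second trials to the session: standing, bending empty-handed and holding the keg still in that bend. Vertical force should match body weight, plus the keg in the last one. A stamp on the plate gives you a rough sync check.

Only bad plate data, lost sync or untracked keg markers would make me delay, as the modelling can be fixed later. If the gap persists and the plates check out, use bottom-up as your primary result and report the disagreement.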